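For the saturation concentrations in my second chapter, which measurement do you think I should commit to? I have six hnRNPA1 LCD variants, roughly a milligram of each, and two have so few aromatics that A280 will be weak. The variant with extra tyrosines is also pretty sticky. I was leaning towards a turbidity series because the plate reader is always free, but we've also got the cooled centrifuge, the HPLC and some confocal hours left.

I'd commit to spinning down the dense phase and measuring the supernatant by HPLC. That gives saturation concentration directly, and detection at 214 nm sees the backbone, so your aromatic-poor variants remain measurable. Turbidity depends on droplet size and kinetics, so use it only to find the range. Your sticky variant might read low even far above saturation if it stalls as tiny droplets, so check lower concentrations before taking a weak reading as the threshold.

- Make 20 to 30 µL samples at about twice the cloud concentration, equilibrate for 30 minutes, and spin at around 20,000 g for 15 minutes at the same temperature. Immediately take only the top half.
- Dilute into guanidinium chloride and run on a C4 or C8 column, calibrating against wild type quantified by A280. Correct for each variant's calculated extinction at 214 nm, since aromatics contribute there too.
- Use low-binding tubes. For the sticky variant, check recovery from a sample below saturation and run blanks for carryover.
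- Measure triplicates, plus a second starting concentration, which should give the same supernatant value.

Pilot the aromatic-poor variants first, since they will need the most protein and may dictate working at 4 °C for all six. A milligram is only about 75 nmol, or roughly ten 25 µL samples at 300 µM. If one never separates, report a lower bound. Spend the confocal hours confirming that you are pelleting liquid droplets, especially with the extra tyrosines.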